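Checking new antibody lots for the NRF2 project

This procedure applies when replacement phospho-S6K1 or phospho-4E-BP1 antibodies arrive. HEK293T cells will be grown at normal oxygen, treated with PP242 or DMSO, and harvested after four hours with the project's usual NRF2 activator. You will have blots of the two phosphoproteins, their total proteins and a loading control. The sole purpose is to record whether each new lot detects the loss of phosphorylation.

PP242 needs companion treatments when its effect on NRF2 is used to implicate mTOR. In HEK293T cells it prevents drug-induced NRF2 accumulation that survives Torin1, rapamycin, and serum and amino acid deprivation. Labs differ on this, so anyone making that claim should check their own cells. Here PP242 is only a positive control for marker loss, with no conclusion about NRF2, and it is sufficient.

1. Treat fed, growing cells with vehicle or the usual PP242 dose. Fed cells provide a clear phosphorylation signal to lose.

2. Lyse them on ice with phosphatase and protease inhibitors, which preserve the signal during handling.

3. Load equal protein and probe duplicate blots with the old and new lots, so that a failed treatment can be distinguished from a poor antibody.

4. Probe the total proteins and loading control, since missing protein could resemble lost phosphorylation.

5. Accept the lot if it gives the expected band in vehicle lanes and a strong reduction with PP242, comparable to the old lot.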